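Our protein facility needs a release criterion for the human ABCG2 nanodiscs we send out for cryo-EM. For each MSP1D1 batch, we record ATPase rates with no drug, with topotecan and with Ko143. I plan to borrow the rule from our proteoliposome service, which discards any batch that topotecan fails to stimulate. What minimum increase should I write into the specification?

Requiring any increase could discard your good batches. Topotecan stimulates ABCG2 in liposomes, but against the faster basal turnover in nanodiscs it can lower hydrolysis, probably because the transporter closes slowly around it.

Base release on stimulation by 50 µM estrone-3-sulfate together with suppression by Ko143. That smaller substrate still raises the high nanodisc rate. Record topotecan for information, and allow a decrease. Little is known about how consistent this is between batches, so set numerical limits only after titrating both substrates on independent disc preparations, with liposomes made from the same protein alongside.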